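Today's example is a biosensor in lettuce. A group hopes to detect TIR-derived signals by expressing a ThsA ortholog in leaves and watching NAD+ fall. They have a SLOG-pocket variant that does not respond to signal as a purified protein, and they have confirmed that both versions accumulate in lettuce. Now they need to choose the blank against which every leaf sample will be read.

You might vote for the variant, but consider what else a sensor domain does. Something must keep this enzyme quiet between signals, and SLOG appears to share that job. Alter the pocket and you may release the enzyme. Your blank would then consume NAD+, perhaps kill the leaf, and make true positives look negative.

So leave out the producer and put the variant beside wild type in lettuce itself. Add empty vector, an active-site knockout and an always-active NADase. Check for similar protein levels, assay NAD+ at roughly 40 hours, and inspect the tissue five or six days after infiltration. If the variant depletes more than wild type, you have a gain-of-function allele. Disabling its active site should remove the effect.

Why doesn't the purified protein settle it? Leaves contain metabolites that an altered pocket might respond to, which you can probe by adding leaf extract in vitro. The mechanism is unsettled, and the leaf evidence covers only one enzyme and host. For your blank, use wild-type ThsA with a catalytically dead producer.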